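Measuring KIM-1 in the fluid leaving a kidney chip is supposed to reveal whether a compound injures the cells. From my reading, some compounds kill without raising it, possibly by reducing its release, even while the positive control works. My note: a reporter with requirements of its own can stay silent for reasons of its own.

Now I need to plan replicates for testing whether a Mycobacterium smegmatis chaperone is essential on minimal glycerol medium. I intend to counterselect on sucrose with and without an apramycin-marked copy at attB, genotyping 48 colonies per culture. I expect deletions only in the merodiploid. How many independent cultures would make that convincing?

My reporter has its own requirements too, and they would recur in every replicate. Isolating a mutant is my KIM-1, and recombination, competition and sucrose survival are my release step. The merodiploid, like the chip's control, shows only that a different case gets through. I could reproducibly miss a healthy null and call the gene essential.

Since merodiploid-only deletions can be fully viable, my replicates belong in a removal test. I'll take, say, three independent deleted merodiploids and transform each with equal amounts of empty or gene-carrying kanamycin-marked attB vector. I'll plate on minimal glycerol with kanamycin alone, screen for apramycin sensitivity, and verify by PCR and Southern blot. Similar swaps per microgram would hand me the null. I'll claim essentiality only if the gene-carrying vector alone swaps in.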